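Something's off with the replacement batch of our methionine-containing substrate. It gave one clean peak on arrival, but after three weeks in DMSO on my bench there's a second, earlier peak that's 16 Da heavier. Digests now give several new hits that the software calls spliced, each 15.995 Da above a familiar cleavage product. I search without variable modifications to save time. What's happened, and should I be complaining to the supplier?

That is almost certainly methionine sulfoxide, which adds 15.995 Da and elutes earlier. Three weeks in DMSO at room temperature would explain it, so I wouldn't complain.

Your new hits are probably oxidised cleavage products. Without that modification available, the software finds spliced sequences of identical mass. Search again with variable methionine oxidation, and they should be reassigned. A 64 Da neutral loss from methionine-containing fragments supports this. Check any survivors against a no-enzyme control and a synthetic standard.

For the next digest, dissolve fresh powder in degassed water or aqueous acetonitrile if solubility allows, and keep single-use aliquots at −80 °C. If you need DMSO, use a fresh bottle and freeze promptly. With no powder left, repurify or reorder. Repeat any quantitative digests, since oxidation can alter cleavage.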